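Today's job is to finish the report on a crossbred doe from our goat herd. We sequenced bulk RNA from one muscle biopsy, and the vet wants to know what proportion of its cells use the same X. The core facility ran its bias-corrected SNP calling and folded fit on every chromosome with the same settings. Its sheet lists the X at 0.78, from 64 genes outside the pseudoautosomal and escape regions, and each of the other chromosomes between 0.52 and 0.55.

An X ratio misleads when the library is also imbalanced on autosomes, as might happen if two animals' material were mixed. I would reject this biopsy if either autosome closest to the X in size reached 0.60. But the sheet already covers them, under identical settings, and none exceeds 0.55. There is nothing more to run, so I can read the number in the usual way. I'll report that roughly 78% of the sampled cells share one active X, and that we don't know which parent it came from.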